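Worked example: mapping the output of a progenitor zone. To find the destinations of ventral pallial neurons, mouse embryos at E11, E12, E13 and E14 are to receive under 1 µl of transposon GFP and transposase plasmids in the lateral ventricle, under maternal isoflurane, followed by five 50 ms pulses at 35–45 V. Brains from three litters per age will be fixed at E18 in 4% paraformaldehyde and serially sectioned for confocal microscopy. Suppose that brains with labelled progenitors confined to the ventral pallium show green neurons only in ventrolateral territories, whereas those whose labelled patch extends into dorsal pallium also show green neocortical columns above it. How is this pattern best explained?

Suppose I concluded that ventral pallial neurons stay ventrolateral, and was wrong. The unseen step would be labelling: electroporation might miss or stall a population that migrates tangentially into neocortex. To hide a substantial stream, though, it would have to do so selectively at all four ages. Transposition marks progenitors and their later descendants without plasmid dilution, electroporated neurons can migrate long distances, and here they reach both ventrolateral territories and neocortex. Serial sections at E18 should reveal even scattered migrants, so I find that failure unlikely.

Cells born before E11, including some early Cajal–Retzius cells, could escape labelling. That limits the claim's scope but does not explain why neocortical label tracks the position of the patch. Tangential migrants should appear even with purely ventral patches, and should disperse instead of forming columns above labelled dorsal progenitors.

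I would explain the pattern by largely radial migration from two neighbouring progenitor zones. Ventral pallium supplies ventrolateral structures, such as piriform cortex and parts of the amygdala, while the neocortical columns come from directly electroporated dorsal pallium. Ventral pallial progenitors labelled at E11–E14 make little or no contribution to neocortex at E18.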